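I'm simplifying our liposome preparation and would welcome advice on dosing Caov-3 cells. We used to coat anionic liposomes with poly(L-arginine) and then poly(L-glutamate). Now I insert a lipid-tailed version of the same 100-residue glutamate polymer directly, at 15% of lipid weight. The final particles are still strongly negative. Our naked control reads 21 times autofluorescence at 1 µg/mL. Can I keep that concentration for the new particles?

The same polymer can promote or block cell association depending on how it is attached. Relative to naked liposomes, your old layers should give around tenfold more and your dense graft around tenfold less, despite the negative charge. The upright chains probably keep cells away. Your shortcut could therefore cost a hundredfold.

At equal brightness, predict background plus r times the naked net signal, where r is relative association. Taking r = 0.1 gives 1 + 0.1 × 20, just 3 times autofluorescence. Merely matching the naked control would take about 10 µg/mL, assuming linearity.

Those factors are known from just one ovarian line, so titrate the new batch at 1, 3, 10 and 20 µg/mL alongside naked particles at 1 µg/mL. Calculate background-subtracted, brightness-corrected signal per dose, and divide new by naked before the curve bends. Interpolate a dose that leaves viability and wash background acceptable. If none is bright enough, return to layering.

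Judge other grafts by their own naked comparison. Lipid-tailed hyaluronan, for instance, can boost uptake in CD44-rich liver cancer cells.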